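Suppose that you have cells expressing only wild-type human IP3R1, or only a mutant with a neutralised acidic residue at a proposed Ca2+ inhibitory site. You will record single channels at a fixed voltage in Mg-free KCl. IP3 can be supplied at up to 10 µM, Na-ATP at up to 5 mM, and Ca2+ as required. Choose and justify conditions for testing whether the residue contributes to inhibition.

Model answer: The channel integrates several inputs, and testing one means fixing the others. Setting those to their maxima promises a strong signal, but a saturated input can override the very difference being sought.

Here Ca2+ is under test, and free ATP sets the sensitivity to it, with an EC50 of about 150 µM. Although cells contain millimolar ATP, most is bound to Mg2+, so 5 mM without Mg2+ is both saturating and unphysiological. Choosing it would favour the conclusion that an important residue does nothing. High ATP might expose a second inhibitory site, but that idea is untested.

Which input matters has to be known for this receptor: saturating ATP can entirely mask a mutant's loss of inhibition, and altering IP3 does not reveal it. I would therefore compare genotypes first at 100 µM Na-ATP and 1 µM IP3. This costs little signal but moves peak activity to 1–10 µM Ca2+, so I would test 0.05, 0.2, 1, 10, 30, 100 and 300 µM, replicating most where wild-type activity declines. Free Ca2+ would be set with a chelator and measured in every solution. Greater mutant activity on that decline, with activation unchanged, would implicate the residue. I would then repeat at 5 mM ATP as a second condition, and confirm any low-ATP difference at 10 µM IP3.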